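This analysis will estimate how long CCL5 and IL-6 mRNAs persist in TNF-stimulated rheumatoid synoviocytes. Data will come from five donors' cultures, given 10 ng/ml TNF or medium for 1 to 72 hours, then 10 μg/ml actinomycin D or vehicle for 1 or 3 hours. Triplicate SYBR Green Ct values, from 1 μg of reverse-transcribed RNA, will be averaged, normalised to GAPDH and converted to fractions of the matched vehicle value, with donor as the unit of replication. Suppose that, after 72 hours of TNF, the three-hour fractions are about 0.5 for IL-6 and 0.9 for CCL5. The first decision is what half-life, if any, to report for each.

Under first-order decay, half-life equals the chase time multiplied by ln 2 and divided by the negative natural logarithm of the fraction remaining. A three-hour fraction of 0.5 gives 3 hours, and 0.9 gives nominally 20 hours. The two figures are not equally well supported.

The main issue is resolution. The IL-6 fall corresponds to one full qPCR cycle, which five donors should resolve. The CCL5 fall corresponds to 0.15 cycle, comparable to ordinary variation in a normalised measurement. An uncertainty of roughly 0.2 cycle would place the IL-6 half-life between 2.5 and 3.8 hours, but would allow CCL5 anything from about 9 hours to no decay at all.

GAPDH also decays during the chase, making both targets appear more stable. If its half-life were roughly a day, the IL-6 estimate would become about 2.7 hours, a minor change, whereas the nominal CCL5 estimate would become about 11 hours. The CCL5 result thus mainly shows that it is about as stable as the reference.

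Finally, the matched vehicle represents the starting amount only if expression is nearly steady. That could matter during early induction, but drift between 72 and 75 hours should be small beside a twofold fall and is unlikely to alter the ranking.

IL-6 should be reported with a half-life of approximately 3 hours after 72 hours of TNF, relative to GAPDH, with an interval derived from donor-level decay constants. A one-hour fraction near 0.8 would support the exponential fit. CCL5 should be reported as stable over the chase, with about 90% remaining and a half-life not reached, well beyond 3 hours. No point estimate is warranted for it. Obtaining one would require a much longer chase, preferably by metabolic labelling to avoid prolonged actinomycin toxicity.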